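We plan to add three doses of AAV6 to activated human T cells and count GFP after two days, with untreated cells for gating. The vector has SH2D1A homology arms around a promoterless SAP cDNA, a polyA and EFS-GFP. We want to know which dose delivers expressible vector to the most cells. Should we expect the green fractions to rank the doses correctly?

**Best answer:** This resembles cases where an early sign is mistaken for a finished job, as when plant chromosomes look repaired in the first meiotic division but fragment in the second. For that error to arise, the claim must depend on a further step that the sign doesn't report.

With your type of donor, that step is SAP production. After knock-in at SH2D1A, a self-driven GFP can light up half the cells while the upstream cDNA yields essentially nothing, perhaps because the promoters interfere. That is why correction experiments use a 2A-linked reporter with no internal promoter.

Your question, however, ends at delivery of expressible vector, and making GFP demonstrates exactly that. So yes, expect a valid ranking. Gate on live single cells, set the threshold with your untreated sample, and compare the three green fractions as planned.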